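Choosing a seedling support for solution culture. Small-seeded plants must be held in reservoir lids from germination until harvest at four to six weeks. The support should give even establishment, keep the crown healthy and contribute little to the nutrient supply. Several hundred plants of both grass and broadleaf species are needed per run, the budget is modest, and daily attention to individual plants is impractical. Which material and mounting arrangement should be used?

I would sow directly into rockwool plugs about 25 mm across and 40 mm deep, held in small net cups in an opaque, rigid lid. Rockwool is cheap, uniform, supplies few nutrients and suits both grasses and broadleaves. It waterlogs if left touching the solution, so the mounting height matters most.

- Soak the plugs at pH 5.5 for an hour, rinse in quarter-strength nutrient solution and drain without squeezing.
- Seat them at equal depth, 10 to 15 cm apart, with their tops just above the lid to ventilate the crowns. Level the tanks and brace the lids against sagging.
- Sow two or three seeds per plug, with 20% spare plugs. Cover until emergence, then thin to one even-sized seedling with scissors.
- Start with the bottom 2 to 5 mm in quarter- to half-strength solution, so that the plugs water themselves.
- Once roots extend 3 to 5 cm below the plugs, usually in one to two weeks, lower the solution to leave a 2 cm air gap and move to your working strength. Separate tanks let you time this for each species.
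- Aerate gently, with airstones away from the plugs, and top up to a marked line two or three times a week.

Other supports are better for particular jobs. Slit closed-cell foam collars keep crowns drier and release the whole root system, so choose them for root weights or trace element work if you can afford a transplanting step. For tiny seeds such as Arabidopsis, use cut-off microcentrifuge tubes filled with about 0.7% agar, kept covered during establishment. Black polyethylene beads over mesh suit grasses that need room to tiller. Avoid peat and coir, which release and bind nutrients.

Before the first full run, try a dozen plants per species for three weeks and check that the plug tops dry off after you lower the level. If some stay soaked, look for roots clinging together, which may wick solution across the gap, and try a wider gap or foam collars for that species. A loose, opaque disc around each stem will keep down algae and fungus gnats.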